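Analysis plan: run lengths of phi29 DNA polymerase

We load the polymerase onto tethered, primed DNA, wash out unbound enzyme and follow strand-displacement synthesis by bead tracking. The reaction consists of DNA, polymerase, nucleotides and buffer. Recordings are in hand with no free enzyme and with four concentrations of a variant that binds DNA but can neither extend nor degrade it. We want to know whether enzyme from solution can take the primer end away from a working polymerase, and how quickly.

The usual analysis reads displacement from how much an inactive competitor shortens runs, and its weakness is the assumption that the competitor does nothing else. In a replisome, spare polymerase may bind and stabilize the helicase, lengthening runs and hiding displacement. Separating those effects takes a matched series with active enzyme and a test of the helicase alone. Our reaction has no helicase or accessory protein to stabilize, because this polymerase opens the duplex itself. We will therefore use the usual analysis.

We will estimate resolution from inactive tethers, end each run at its first pause and fit an exponential to the resolved lengths. At each competitor concentration c, we will divide speed v by the fitted length L. We will then fit v/L = k₀ + k_ex·c, holding the spontaneous stopping rate k₀ constant across concentrations.

The slope k_ex will be reported as the displacement rate constant, with an interval obtained by resampling tethers. If that interval includes zero, we will report an upper limit for the concentrations tested.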